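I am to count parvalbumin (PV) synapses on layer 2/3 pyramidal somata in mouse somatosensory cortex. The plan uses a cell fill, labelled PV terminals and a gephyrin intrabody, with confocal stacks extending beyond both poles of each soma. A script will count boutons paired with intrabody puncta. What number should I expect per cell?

Clipped somata would be the obvious concern, but the stacks cover them completely.

What bothers me is that one missing signal disqualifies a candidate outright. When real examples vary in that signal, the weak ones disappear together, and the remainder look deceptively alike. Immunologists meet this when they require GL7 on mutated B cells: they miss a population that has probably lost the marker on the way to becoming plasma cells.

My equivalent is gephyrin. About 100 boutons should touch each soma, yet the script may return only 40, favouring big ones. Some rejects will belong to neighbouring cells, but even verified somatic inhibitory synapses can lack detectable gephyrin 20–35% of the time. Calling 40 the total would understate the innervation.

Not every lab finds this, so I'll check. I'll add the vesicle marker VGAT and GABA-A receptor α1, identify PV/VGAT boutons without viewing gephyrin, and accept those with receptor on the side facing my soma. Shifted-channel controls will set the distance limit. For each cell, I'll report contacts, receptor-confirmed synapses and the gephyrin-positive fraction separately.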